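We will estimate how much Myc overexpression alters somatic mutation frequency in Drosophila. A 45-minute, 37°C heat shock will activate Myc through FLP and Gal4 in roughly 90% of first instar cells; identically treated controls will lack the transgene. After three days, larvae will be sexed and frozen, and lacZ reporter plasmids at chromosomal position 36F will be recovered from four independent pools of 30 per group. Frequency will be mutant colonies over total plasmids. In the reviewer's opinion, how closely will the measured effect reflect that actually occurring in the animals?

Let's follow a first instar cell. It spends 45 minutes at 37°C, makes FLP and recombines the cassette. The heat stress fades within hours, and the controls experience it too. The recombination is permanent, so Gal4 keeps driving Myc as the cell grows and divides or endoreplicates. Most of the DNA we collect three days later has therefore been made after induction. Brief sexing and freezing will not erase mutations already fixed in that DNA.

Could we be missing affected cells? About 10% never switch on Myc, but if they contribute DNA proportionately, a true doubling would read as 1.9-fold. Extra DNA synthesis in Myc cells would shrink that dilution further, and dividing by total plasmids corrects for the greater yield. Some badly damaged cells will die and disappear, especially in imaginal discs. However, much of our DNA comes from polyploid tissues that resist apoptosis, and cleared cells no longer contribute to the animal's mutation burden anyway.

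Next we ask whether 36F could be peculiar. Local chromatin and replication timing can influence the baseline frequency, but both groups carry the same insertion, so that largely cancels. To mislead us, the site would have to respond to Myc very differently from most of the genome. Myc's likely routes to mutation, replication stress and oxidative damage, act broadly, and nothing here suggests that this reporter is a special target. A second insertion would test generality, but there is no particular reason to expect a different answer.

We should therefore expect the measured fold change to reflect the effect in these larvae reasonably closely, perhaps with a slight underestimate. We should describe it as a whole-larva, DNA-weighted change in recoverable reporter mutations, which need not be identical in every tissue or at every locus.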